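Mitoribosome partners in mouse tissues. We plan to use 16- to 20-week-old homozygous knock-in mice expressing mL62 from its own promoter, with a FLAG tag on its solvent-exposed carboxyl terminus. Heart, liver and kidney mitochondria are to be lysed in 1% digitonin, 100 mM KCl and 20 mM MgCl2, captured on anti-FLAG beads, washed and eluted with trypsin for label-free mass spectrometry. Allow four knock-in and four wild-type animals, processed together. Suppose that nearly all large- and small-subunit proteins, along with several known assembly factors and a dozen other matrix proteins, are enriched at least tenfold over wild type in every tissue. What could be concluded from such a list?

The list would show that tagged mL62 is incorporated into mitoribosomes in all three tissues, and would identify the other proteins as good candidate partners, direct or indirect.

Because mL62 is a large-subunit protein, recovery of the small subunit indicates capture of whole ribosomes, which mild detergent and 20 mM magnesium preserve. The assembly factors suggest that maturing particles are captured too. Abundant matrix proteins might simply stick to the beads, but they would do so equally in the wild-type samples processed alongside, so bead binding cannot explain tenfold enrichment in every tissue. Expression from the native promoter also makes overexpression artefacts unlikely. The dozen additional proteins therefore merit functional follow-up as mitoribosome-associated factors.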